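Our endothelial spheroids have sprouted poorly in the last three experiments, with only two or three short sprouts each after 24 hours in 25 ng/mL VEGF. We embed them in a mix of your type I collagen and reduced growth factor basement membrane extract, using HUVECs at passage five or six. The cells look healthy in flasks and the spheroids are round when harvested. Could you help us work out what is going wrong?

My first suspect is weak VEGF, particularly if all three experiments shared a stock. Your dose should work, but activity falls with storage and repeated thawing. Reconstitute a fresh vial of VEGF-A165 with 0.1% BSA and freeze single-use aliquots.

Next is the gel, since a high proportion of basement membrane extract or poorly neutralised collagen can limit sprouting. Mixing dilutes both networks, so with dilute collagen and half or more extract, the blend can be softer than either alone, with few connected fibrils for sprouts to pull on. Try collagen alone at 1.5 to 2 mg/mL, adjusted to pH 7.4 on ice before adding spheroids. Let it set for 30 minutes at 37°C, and include the gel volume when calculating VEGF, or the overlay will underdose it.

The third possibility is the cells. HUVECs can lose responsiveness by passage five or six while still looking healthy, so thaw some at passage two to four.

One plate should separate these. Test your current cells in the blend and in collagen alone, each with no VEGF, old VEGF and fresh VEGF, and add younger cells with fresh VEGF in both gels. Measure cumulative sprout length for ten spheroids per condition at 24 hours, and adopt whichever change restores sprouting.

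If everything stays poor, try 25 ng/mL FGF2 as a positive control, then another serum lot or HUVEC donor pool. Please also send us both matrix lot numbers and your mixing recipe, especially if the trouble began with a new bottle.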